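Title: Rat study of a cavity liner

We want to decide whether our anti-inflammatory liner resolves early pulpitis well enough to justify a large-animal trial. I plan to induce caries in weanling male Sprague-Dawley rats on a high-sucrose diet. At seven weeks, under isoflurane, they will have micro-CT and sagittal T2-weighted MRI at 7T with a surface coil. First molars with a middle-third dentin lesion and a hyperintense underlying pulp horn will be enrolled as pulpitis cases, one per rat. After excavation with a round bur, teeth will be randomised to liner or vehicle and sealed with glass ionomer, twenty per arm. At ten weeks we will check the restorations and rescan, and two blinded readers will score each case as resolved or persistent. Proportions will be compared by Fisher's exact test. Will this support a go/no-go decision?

Both enrolment and outcome rest on a bright pulp horn meaning inflammation, so we should ask what else sets that brightness. Healthy pulp is watery tissue enclosed in nearly signal-free dentin, and it already looks bright on T2. A rat pulp horn is roughly a tenth to a few tenths of a millimetre wide, comparable to or thinner than a typical slice. Its intensity may therefore reflect slice position more than oedema. Micro-CT confirms lesion depth, but cannot tell us that the pulp is inflamed.

Next we can walk through what happens between scans. A steel or carbide bur can leave microscopic metal debris, which at 7T may erase signal over an area larger than the horn. The bur material is unspecified, so this is a possibility, but it would affect only the second scan and would look like resolution. Excavation also stimulates tertiary dentin, which replaces bright pulp with dark mineral. If our liner encourages mineralisation, it could win without reducing inflammation. Fibrosis or a dead, dried-out horn could likewise be scored as a success.

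Other steps worry me less. Glass ionomer generally causes little magnetic distortion, and its initial acidity and fluoride release are shared by both arms. Isoflurane alters perfusion, but is presumably used for both scans. Lost restorations are covered by the final check. Randomisation and blinded reading make the comparison fair, but two readers can agree perfectly on a signal change that has nothing to do with pulpitis.

I am fairly confident that the plan as written risks a wrong decision in either direction, and I would make two changes. First, we should examine a small separate group histologically at seven weeks, alongside sound molars, to confirm that the entry criteria identify early pulpitis. Second, we should make histological inflammation and necrosis at ten weeks the deciding endpoint, counting only vital pulp with little or no inflammation as resolved and treating MRI as exploratory.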